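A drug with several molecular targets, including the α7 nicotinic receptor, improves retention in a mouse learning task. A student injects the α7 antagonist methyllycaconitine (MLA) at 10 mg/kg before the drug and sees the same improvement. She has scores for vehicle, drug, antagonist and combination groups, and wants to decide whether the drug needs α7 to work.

**1. Has she excluded α7?**

No. Little injected MLA reaches the brain, where it may occupy only around 15% of α7 receptors. A competitor occupying fraction f multiplies the required agonist concentration by 1/(1 − f), here roughly 1.2. An effect that depends entirely on α7 could easily survive.

**2. What would make the test informative?**

She should select a blocker by brain occupancy, such as NS-6740, which can approach saturation at 10 mg/kg subcutaneously. After checking inhibition and selectivity in vitro, she should give it before a low, reliably active drug dose. It must block a known α7 agonist without itself changing memory or exploration.

**3. Can she assume those occupancies apply to her mice?**

No. Evidence is sparse and findings are mixed, with systemic MLA sometimes blocking α7 agonists. She should dose separate mice on her own schedule, measure specific α7 radioligand binding in forebrain, and calculate percent occupancy as 100 × (1 − treated/vehicle). A surviving effect counts against α7 only after blockade is verified.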